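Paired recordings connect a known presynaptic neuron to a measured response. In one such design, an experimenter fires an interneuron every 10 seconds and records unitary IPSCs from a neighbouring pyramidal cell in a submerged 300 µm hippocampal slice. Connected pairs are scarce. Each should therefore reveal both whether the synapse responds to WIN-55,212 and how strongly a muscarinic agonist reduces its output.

A sensitive connection weakens detectably before WIN's effect reaches steady state. Let B be the mean baseline amplitude, including failures, and w the fraction suppressed by WIN. The measured mean is A = B(1 − w).

If the second drug independently removes a fraction m, then A = B(1 − w)(1 − m). Thus 1 − A/B equals m only once w has returned to zero. Prolonged WIN exposure defeats this because the lipophilic drug lingers, while antagonist reversal leaves receptors occupied.

Classification, however, requires only that w briefly exceed the fluctuation among equally long baseline windows. Exposure can therefore end early, which probably limits tissue loading.

After a 5-minute baseline, superfuse 1 µM WIN for 2 minutes at 10-12 ml/min and 32 °C. Expect w to reach very roughly 0.4 at sensitive connections, probably short of its maximum. Rinse without antagonist for about 5 minutes, and measure m only after A stabilizes within the baseline range.

The algebra cannot guarantee washout, and experimental support is sparse. Confirm it in pilot pairs, and otherwise place WIN last.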